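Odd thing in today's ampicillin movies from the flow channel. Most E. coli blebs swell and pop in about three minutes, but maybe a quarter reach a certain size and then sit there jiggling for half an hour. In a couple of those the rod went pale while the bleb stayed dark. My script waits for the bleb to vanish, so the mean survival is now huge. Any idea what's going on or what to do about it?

Those blebs have probably detached. Flow can pull them off, and since growth drives rupture, they persist as sealed vesicles. Where the rod went pale, the cell probably lysed, so your script is timing debris. Others may be attached, with the outer membrane holding the load.

Check twenty cells by eye for a gap or independent movement, and plot bleb radius over time. A plateau after separation implicates detachment.

Track rod and bleb intensity separately, timing abrupt, lasting contrast loss in each. Sudden paling without bleb growth suggests lysis, while gradual paling as the bleb swells suggests cytoplasm moving into it. If that's ambiguous, add about 1 µM propidium iodide next run and time its entry.

Score detachment as a competing outcome, since dropping those blebs also biases lifetimes. Censor any that leave view or outlast the movie. Replace the mean with cumulative incidence curves, median lifetimes with and without detached blebs, and the fractions detached and still attached and intact at fifteen minutes.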